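When you delete T-DNA from Agrobacterium, the usual non-replicating (suicide) donor can give no detectable crossovers, leaving you without a deletion after hundreds of colonies. A replicating donor with a selectable, colored cassette can recover that deletion. It is the best bet when delivery and selection work but integrants never appear.

This isn't a like-for-like comparison, because the designs differ in selection and screening as well as replication. The cause of failure is unknown. Replication may give recombination more time, or the markers may simply reveal rare recombinants hidden by background growth.

If your suicide donor is failing, compare selective plates of cells given no DNA, the donor, or a replicating plasmid with the same resistance, and test donor colonies by junction PCR. Change the marker if no-DNA cells grow, improve delivery if the replicating control gives few colonies, and continue conventionally if you find integrants.

Stronger counterselection cannot create a missing first crossover. The following procedure is workable, though not shown to beat an optimized suicide donor.

1. Place sacB and a red chromoprotein on a pVS1 backbone lacking T-DNA borders.
2. Add 1-kb arms matching the DNA beyond the outermost T-DNA borders. Between them, place spectinomycin resistance and GFP, together flanked by directly repeated FRT sites.
3. Confirm that untransformed cells are spectinomycin-sensitive. Electroporate and select on 100 µg/mL spectinomycin for three days at 28°C.
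4. Grow about eight colonies separately overnight in liquid without antibiotics.
5. Plate on M9 with spectinomycin and 10% sucrose.
6. Pick and restreak green colonies lacking red, allowing time for color to develop. Sucrose survival alone does not prove backbone loss.
7. Confirm replacement by PCR with primers outside both arms.
8. Excise the cassette with an unstable Flp plasmid, which leaves one FRT scar. Confirm by loss of green and PCR, then grow without antibiotics and verify loss of the Flp plasmid.
9. Sequence the genome and confirm that galls no longer form, using the parent as a positive control. Test DNA delivery to plants separately with a reporter.

Both the failure and the workaround are known for the T-DNA region of strain Chry5, so check before relying on this method for other strains or loci. Conventional exchange works for the T-DNA of K599, and the difference could lie in the target or arms as well as the strain. Conventional exchange leaves no FRT scar and remains the right method when you readily get verified integrants.

By default, run the controls as soon as a suicide donor stalls. With good controls and no integrants, try the marked replicating donor next instead of screening hundreds more colonies.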